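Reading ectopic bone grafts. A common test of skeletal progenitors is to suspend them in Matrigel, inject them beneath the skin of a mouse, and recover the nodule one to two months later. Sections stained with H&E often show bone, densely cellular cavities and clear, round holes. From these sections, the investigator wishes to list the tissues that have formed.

Appearance cannot establish fatty marrow, because leftover gel can resemble emptied adipocytes even at eight weeks. Freeze part of each graft for Oil Red O, since paraffin processing extracts lipid, and also stain for perilipin. Include identically processed fat as a control. Count holes as adipocytes when they have perilipin-positive rims supported by lipid staining. If only the control stains, report non-adipocytic spaces, probably residual matrix. Crowded cavities may likewise be inflammation, so call them marrow-like only after finding mixed blood precursors, megakaryocytes and sinusoids comparable to those of native marrow.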